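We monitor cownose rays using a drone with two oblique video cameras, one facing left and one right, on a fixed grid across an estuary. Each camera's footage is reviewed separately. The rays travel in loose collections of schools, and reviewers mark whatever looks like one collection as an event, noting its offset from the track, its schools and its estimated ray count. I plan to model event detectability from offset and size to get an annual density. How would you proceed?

Your reviewers make the same judgment that live spotters do. A collection under the drone can turn into an event on each video, while perspective squeezes remote schools into a single event. Events then get rarer and bigger with offset even if rays remain equally visible. Your model would compensate for losses that never happened, and its size term would not prevent that. I would work in this order.

1. Return to the footage and locate each school individually where possible, removing any duplicates from camera overlap.

2. Chart summed schools and summed rays in equally wide offset bands, by year and combined. These matter most, since event boundaries cannot alter them. Chart event counts and sizes alongside.

3. Bootstrap grid lines to judge whether a real decline could be hidden.

4. Across any plateau in both sums, use a strip: divide the rays within half-width w by 2wL, with L the track length. Check that tighter strips agree. Without a plateau, fit detection to individual schools.

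Present the result as relative abundance, because deep rays escape both cameras, and adjust for reviewer and water conditions before comparing years.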